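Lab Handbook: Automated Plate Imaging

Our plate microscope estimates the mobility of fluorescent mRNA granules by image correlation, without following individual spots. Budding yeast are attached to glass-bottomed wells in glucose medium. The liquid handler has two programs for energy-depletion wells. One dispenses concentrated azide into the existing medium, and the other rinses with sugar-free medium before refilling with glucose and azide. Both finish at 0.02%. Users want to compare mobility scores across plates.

1. Use one program for all plates you will compare. Despite the equal final dose, dispensing into growing cells can slow granules about twice as much as rinsing first, possibly because the cytosol turns more acidic.
2. If both programs are needed, put both on one plate and analyse them separately. The evidence comes from few particles and from centrifuged cells, so the gap in wells needs checking.
3. For the rinse program, use five exchanges and refill with 2% glucose medium plus azide. Image all wells 30 minutes after dosing to equalise exposure.
4. Reserve untreated, starved and rinsed-then-refed wells at the same medium pH to expose handling effects.
5. Calculate 1 − D(treated)/D(untreated) from the fitted diffusion coefficients. This corrects for each plate's baseline, but not for delivery.
6. Assay sister wells for ATP by luciferase, cytosolic pH by calibrated pHluorin, and cell volume, since these define the treatment.
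7. Add pH-matched sorbate wells and volume-matched NaCl wells. If they slow equally, the score does not demonstrate ATP-driven motion.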